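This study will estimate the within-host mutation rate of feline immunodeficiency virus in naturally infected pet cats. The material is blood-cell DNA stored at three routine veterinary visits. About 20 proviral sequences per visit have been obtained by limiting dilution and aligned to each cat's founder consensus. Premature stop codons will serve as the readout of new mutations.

We will first screen tryptophan codons for excess G-to-A changes in APOBEC3-favoured contexts. Editing recreates identical stops even in small samples, so its target sites will receive their own rate, with matches combined only where common descent is supported.

At remaining sites, matches usually indicate a surviving defective lineage, which a per-sequence tally would overcount. Each distinct stop will therefore contribute one event per cat and founder lineage, however many visits it spans. The rate will be three times the event count, divided by the possible stop-creating substitutions at those sites summed over all sequences.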